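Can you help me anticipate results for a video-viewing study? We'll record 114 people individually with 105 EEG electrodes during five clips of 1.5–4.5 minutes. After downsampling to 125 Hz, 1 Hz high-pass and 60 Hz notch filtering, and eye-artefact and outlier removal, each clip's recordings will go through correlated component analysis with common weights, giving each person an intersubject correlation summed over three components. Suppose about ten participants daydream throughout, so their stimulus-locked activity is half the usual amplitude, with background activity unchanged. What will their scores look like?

Each person's score is essentially their covariance with everyone else, divided by the variance of the signals. Halving the stimulus-locked amplitude halves that covariance. The denominator barely moves, because background activity dominates ongoing EEG. The other 104 people largely determine the common weights, so the components should hardly change either.

Fitting and scoring the same data does create some correlation from noise. However, each component has only 105 weights, constrained by 114 people with over 11,000 samples apiece even in the shortest clip. Allowing for autocorrelation, I'd roughly estimate a few thousandths per component, against the few hundredths typical of a leading component during video viewing. That small offset applies to attentive viewers and daydreamers alike, so it could soften the ratio a little without changing their order.

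Expect the daydreamers to have positive scores around half the attentive level, or slightly above, across all five clips. They should gather toward the bottom of the distribution, with some overlap from ordinary individual differences and noisier estimates for the shorter clips.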